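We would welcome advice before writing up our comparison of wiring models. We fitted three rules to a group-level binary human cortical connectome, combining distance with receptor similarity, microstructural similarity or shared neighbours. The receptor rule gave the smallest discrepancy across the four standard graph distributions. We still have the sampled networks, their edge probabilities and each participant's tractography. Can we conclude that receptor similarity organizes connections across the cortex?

Compare the three rules on long-edge accuracy before naming a winner. Your discrepancy score, max(KS), is more sensitive to where short edges fall, because they drive clustering. Errors in long edges attract a smaller penalty despite doing more to move hubs, so the receptor rule's lead may be purely local.

1. Using cutoffs around 30 and 90 mm, report the percentage of observed edges reproduced and of simulated edges that are spurious. Include Spearman's correlation of nodal degree. Give these results the most weight.
2. Check that both the score and that correlation reach the range between your participants, with density and parcellation matched.
3. Add distance-only and smoothed-random-map competitors, which may fit comparably without any receptor biology.
4. In 10 mm windows, see whether high-probability long edges exist more often than window density predicts. Otherwise, rethink the rule.
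5. Calibrate the score, since evidence for the imbalance's size is thin. Rewire each edge once at similar length, shortest-first, longest-first and randomly, averaging the KS components and degree correlation over about 30 runs.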